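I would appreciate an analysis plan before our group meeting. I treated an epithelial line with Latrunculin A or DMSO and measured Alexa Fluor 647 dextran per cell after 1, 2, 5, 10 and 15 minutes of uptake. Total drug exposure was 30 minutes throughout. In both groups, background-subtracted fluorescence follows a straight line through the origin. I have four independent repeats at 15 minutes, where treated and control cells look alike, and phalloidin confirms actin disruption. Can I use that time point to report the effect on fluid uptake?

Yes, you can use the 15-minute data. A pulse that long becomes misleading when cells return a substantial share of their dextran to the medium during labeling. A drug that slows both entry and exit can then leave the final brightness unchanged. That kind of loss bends the control curve toward a plateau. Both of your curves are straight from the first minute through the fifteenth, so your endpoint is proportional to the entry rate.

Go ahead with the ordinary analysis. Subtract the background, average the fluorescence per cell within each dish, and calculate a treated-to-control ratio for each independent repeat. Take the mean and 95% confidence interval of the log ratios, then convert them back to ratios. Use the four repeats as your sample size.

If the interval is narrow and includes one, report that latrunculin had no detectable effect on fluid entry in this line at this dose, and state how large a reduction the interval allows. Show the time course and phalloidin images alongside it. You do not need to redesign the assay.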